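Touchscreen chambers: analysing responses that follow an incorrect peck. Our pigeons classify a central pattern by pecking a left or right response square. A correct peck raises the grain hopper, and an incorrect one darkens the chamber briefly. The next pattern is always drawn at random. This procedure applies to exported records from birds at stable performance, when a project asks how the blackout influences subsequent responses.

A skilled bird makes so few mistakes that brief spells of pecking one square regardless of the pattern can supply much of its error total. Pooling those spells with attentive work can reverse the estimated effect from switching to repeating.

1. Build seven lags of signed rewarded and unrewarded choices within sessions. Doing this first preserves each trial's real history.
2. Regress choice on these, the pattern and session bias, and plot repetition against error-run length. Persistent side preferences leave level, positive error weights and a rising curve.
3. Base the main result on a GLM-HMM, which gives each hidden state its own logistic stimulus and bias weights. Choose among one to four states on held-out sessions, using several starts. This catches mid-session spells that trimming would leave.
4. Assign trials at 0.8 posterior probability, and check other cutoffs. Steep, accurate states are engaged, since the pattern controls the response.
5. Refit each group, recheck the warning signs, and report both beside the pooled weights so that readers can see the difference.
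6. Process simulated birds with state changes but no history effects identically, because discarding repetitive runs can imitate switching.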